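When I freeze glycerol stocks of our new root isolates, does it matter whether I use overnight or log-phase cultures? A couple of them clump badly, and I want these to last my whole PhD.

Either works for most isolates, and I would use cultures in late log or early stationary phase, which are dense and tolerate freezing well. That means a fresh overnight for fast growers, but perhaps two or three days for slower root isolates, so go by growth rather than the clock. Start from a purified colony with as few subcultures as possible, since wild isolates adapt quickly to the lab.

Mix 0.6 mL of culture with 0.4 mL of sterile 50% glycerol in a screw-cap cryovial, giving 20% final. Mix thoroughly and put it at -80 °C, where most bacteria will comfortably outlast a PhD. If growth is thin, spin the cells down and resuspend them in a smaller volume of fresh medium with 20% glycerol.

Clumping does little harm to survival, provided each vial gets plenty of cells. Pipette up and down or vortex briefly with a few sterile glass beads, then dispense and freeze before the clumps settle. Alternatively, scrape fresh growth from a plate straight into medium with glycerol. Clumps can hide a second organism, so streak those isolates to single colonies two or three times first. If they form tough, powdery colonies like Streptomyces, freeze spores from a mature plate in 20% glycerol instead.

The bigger risks over several years are repeated thawing and freezer failure. Make at least three vials per isolate: a working stock, an untouched master and a backup in a different freezer, all with freezer-proof labels. Keep the working vial on dry ice while you scrape a little from the surface.

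After a week, streak from each frozen batch to check recovery and purity, and keep the original plates until they pass. If one recovers poorly, try a denser suspension or 7 to 10% DMSO in place of glycerol. This is also a good time to sequence the 16S gene from the revived stock, so you know exactly what you have banked.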